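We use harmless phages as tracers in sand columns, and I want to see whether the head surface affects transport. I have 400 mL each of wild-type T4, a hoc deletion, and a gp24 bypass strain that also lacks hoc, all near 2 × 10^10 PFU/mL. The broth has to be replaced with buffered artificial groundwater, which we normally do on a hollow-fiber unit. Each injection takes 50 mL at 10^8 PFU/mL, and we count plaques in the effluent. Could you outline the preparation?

Transfer the strain lacking both gp24 and Hoc into groundwater by gravity size exclusion, and keep the hollow-fiber unit for wild type and mutants that pass a pilot. The membrane retains all three, but the double mutant can lose infectivity during pumping, even at low pressure. Hoc's small role in heat and pH tolerance gives no warning of this.

1. Work out the demand. One injection takes 5 × 10^9 PFU, the content of just 0.25 mL of lysate before losses, so you have no need to concentrate.
2. Equilibrate Sepharose 4B in cool groundwater near neutral pH. Load a small sample and collect the void-volume peak, making several runs if necessary. Titer the pool.
3. Before pumping either mutant in bulk, try a portion beside wild type at your usual pressure, flow and number of passes. Leave another portion unpumped in groundwater for the same time.
4. Plate replicates of the input, exchanged material, concentrate and permeate that day. At each stage, calculate recovery = (output titer × output volume)/(input titer × input volume). Volumes matter because concentration can raise the titer while most of the phage is being lost.
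5. Trace any shortfall. Plaques from the permeate mean leakage, plaques from a system rinse mean holdup, and decline without pumping implicates the groundwater or temperature. Further loss confined to the mutant suggests mechanical damage.
6. Pump a full batch only after repeated pilots supply enough phage. Store the stocks cool and retiter before each injection, since an overestimated input would look like removal by the sand.

The evidence for this weakness is thin and concerns exchange into phosphate-buffered saline. It provides no safe pressure or expected yield for groundwater, so rely on your own recoveries.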